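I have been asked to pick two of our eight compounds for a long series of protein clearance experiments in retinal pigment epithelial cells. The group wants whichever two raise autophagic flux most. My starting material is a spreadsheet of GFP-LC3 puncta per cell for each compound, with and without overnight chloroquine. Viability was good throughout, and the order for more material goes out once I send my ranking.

A punctum is only a place where reporter has gathered, and it may be an autophagosome, an aggregate or another membrane. Chloroquine can add puncta without autophagy. If some compounds aggravate that effect, they could top my ranking for the wrong reason, with viability intact. So I need to know how long chloroquine can act before it changes counts in cells that cannot make autophagosomes.

1. I will put our reporter into a matched FIP200 knockout and confirm that it lacks autophagy. A leaky mutant would invalidate the calibration.
2. Both lines will get chloroquine or vehicle for a range of times, starting well under an hour, with each compound and with none. I will aim for about 200 cells per group and time across three independent experiments, tracking viability.
3. Parallel wells loaded overnight with FITC-dextran and TRITC-dextran will show when lysosomes neutralize and turn yellow.
4. For every line, compound and time, I will calculate Δ as mean puncta with chloroquine minus mean puncta with vehicle. This allows for aggregates already present.
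5. Impaired lysosomes and a reproducibly positive parental Δ give my earliest time. The first departure of knockout Δ from zero gives my latest, unless saturation or damage comes sooner.
6. I will choose one exposure inside every condition's window, however modest the signal. At that exact exposure, the confidence interval for knockout Δ must exclude effects that could reorder the leaders. Without a shared window, I will change the dose or blocker.

Then I can rank by log2(chloroquine mean/vehicle mean), calculated per experiment. I will show Δ and both means alongside, because a high baseline shrinks the ratio. The values are relative, and the knockout cannot tell me whether chloroquine induces real autophagy. Before we order, I will retest the leaders with separately calibrated protease inhibitors.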